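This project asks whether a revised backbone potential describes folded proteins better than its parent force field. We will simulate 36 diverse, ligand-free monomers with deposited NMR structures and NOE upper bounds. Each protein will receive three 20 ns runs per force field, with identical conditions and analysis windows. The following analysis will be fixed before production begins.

An NOE reports an average over many conformations, so no single run need satisfy every bound.

We will therefore pool replicates for each restraint as R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with the same exponent. Because our windows only moderately exceed tumbling times, we will try both p = 3 and p = 6. Each protein's score will be max(0, R − bound) averaged over all restraints, with pseudoatom corrections applied once.

Large violations clustered on one residue will prompt an assignment review. Justified corrections will apply to both force fields, and we will report original and corrected scores.

Per run, we will also measure deviations in J-couplings, hydrogen bonds, surface areas, radius of gyration, secondary structure and size-normalized RMSD.

Since variation between proteins can exceed the force-field effect, we will fit mixed-effects models with force field fixed, and protein and nested replicate random, omitting replicate for pooled scores. Metrics with non-Gaussian residuals will be power-transformed. Likelihood-ratio tests will compare maximum-likelihood fits with and without force field, controlling the false discovery rate.

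Finally, we will leave out each protein and replicate in turn, and report effect sizes, conflicting metrics and which force field refined each reference.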